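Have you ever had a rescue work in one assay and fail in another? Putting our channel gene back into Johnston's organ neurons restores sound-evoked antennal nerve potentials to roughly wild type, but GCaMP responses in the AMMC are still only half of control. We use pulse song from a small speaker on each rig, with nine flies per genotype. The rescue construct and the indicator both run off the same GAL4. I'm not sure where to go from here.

A split like this is plausible, and my first suspect is that the two rigs deliver different sound. A partial rescue can look complete with a loud, saturating stimulus. I'd work through these in order:

1. Measure particle velocity at the fly's position on both rigs, matching speaker angle and distance, and check that the aristae move freely in the imaging mount. Then run five or six intensities in both assays. A shifted nerve curve would reveal partial rescue.
2. Count UAS transgenes. If only the rescue flies carry two, competition for GAL4 could lower GCaMP expression. Compare resting fluorescence in your existing images today, subtract background, and give controls a neutral second UAS construct.
3. Consider expression level and coverage. Nerve potentials and your ROI may weight different neurons, so analyze AMMC zones A and B separately. Express the rescue construct in wild type too, in case excess channel itself reduces responses.

Include the unrescued mutant in the imaging, since half of control could be a substantial recovery.

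If the gap survives matched sound and transgene dose, it may be a real terminal defect. Check axon morphology and try a genomic rescue, which gives more natural timing and levels. Meanwhile, you can report restored nerve responses at the intensity tested.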